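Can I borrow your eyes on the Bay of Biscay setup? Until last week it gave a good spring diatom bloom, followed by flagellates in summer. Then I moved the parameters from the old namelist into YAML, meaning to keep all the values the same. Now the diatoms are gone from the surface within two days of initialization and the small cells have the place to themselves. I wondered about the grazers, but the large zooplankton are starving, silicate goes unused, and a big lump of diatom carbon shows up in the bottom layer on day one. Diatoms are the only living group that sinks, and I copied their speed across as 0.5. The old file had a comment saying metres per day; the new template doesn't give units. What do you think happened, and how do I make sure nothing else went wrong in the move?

Almost certainly the new setup reads sinking speed in metres per second, so your diatoms are falling at 43,200 metres per day. That explains the carbon on the bottom, the unused silicate and the starving large zooplankton. Divide by 86,400 and enter 5.787e-6. The sign is evidently right, since they are going down, and I would leave the grazers alone.

Confirm the units where the code reads that parameter, then rerun a few days from the original initial conditions, since any restart from the faulty run is contaminated. Sinking should now move the diatoms only about a metre in two days. If the lump persists, set the speed to zero. If it survives even that, your entry is probably being ignored or overridden.

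To check the rest of the move:

1. Compare the values the model actually holds after initialization in both versions, printing them if necessary. The input files can match while meaning different things.
2. Check everything with time in its units, especially detritus sinking, then growth, grazing, mortality and remineralization. Some may be converted internally, so look before dividing. Check concentration and light units too.
3. Look for omitted, misspelled, duplicated or wrongly indented keys, which can silently leave you with the wrong value. Anything the namelist left unset may also have a different default now.
4. Verify the order of the groups and the orientation of the grazing matrix, since Fortran fills arrays by column and YAML lists are usually written by row.
5. Check how numbers are parsed. Fortran's 1.0d-6 is not a YAML number, and some readers treat 1e-6 as text, so write 1.0e-6.
6. Run both configurations for a week with identical forcing and compare every tracer, using archived output if the namelist no longer loads. Differences should be near rounding level, and the first tracer to diverge points to any remaining mistake.

Finish with a full year to confirm that the spring diatoms and summer flagellates return, and write the units beside every YAML value while they are fresh in your mind.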